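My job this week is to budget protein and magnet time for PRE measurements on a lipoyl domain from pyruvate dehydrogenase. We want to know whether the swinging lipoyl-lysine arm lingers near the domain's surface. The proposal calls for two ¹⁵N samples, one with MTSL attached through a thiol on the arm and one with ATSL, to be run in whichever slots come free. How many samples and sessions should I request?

A separately labelled reference on a mobile arm worries me. On mACP9's phosphopantetheine arm, ATSL's acetylated head group doubles several amide peaks, presumably by favouring two long-lived docked conformations. The strongest PRE sites are among the casualties, and the mass looks perfect. Reducing MTSL with ascorbate gives single, holo-like peaks there. A lipoyl arm may or may not follow suit, but I would rather not stake a sample on it.

That fixes the running order. I need 16 hours at 20 °C with tenfold MTSL, removal of free label, and then all the paramagnetic experiments. Next, the same tube gets a fivefold molar excess of ascorbic acid from a 200 mM stock for two hours at 25 °C. DTT or TCEP would strip the label. I must allow time to recheck pH and watch the bleached peaks level off before remeasuring. The reference passes only if its HSQC has single, full-strength peaks near those of probe-free protein at matched pH and temperature.

I will request one MTSL sample, one probe-free aliquot and one continuous booking.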